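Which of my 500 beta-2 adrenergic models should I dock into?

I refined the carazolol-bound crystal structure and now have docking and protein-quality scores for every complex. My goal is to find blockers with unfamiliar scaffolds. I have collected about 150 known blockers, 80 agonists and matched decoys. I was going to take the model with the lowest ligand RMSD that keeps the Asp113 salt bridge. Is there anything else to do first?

Best answer: Yes, benchmark a varied set of models, and drop the RMSD and Asp113 requirements. They describe how carazolol sits, whereas your screen depends on the space it leaves behind. A flipped pose, or one lacking the salt bridge, can leave the best pocket for other blockers. A near-native one can screen worse than your starting structure.

1. Normalize both scores so that they point the same way, add them with equal weights, and keep about 25 complexes.

2. Build interaction fingerprints for these and the crystal. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

3. Cluster hierarchically on Jaccard distance, 1 − (shared interactions / interactions in either complex). Try a cutoff of 0.6 and adjust it from the dendrogram until you have a handful of clusters.

4. Take the best scorer from every cluster, including singletons and poses that look wrong. This step matters most. If you can afford it, take all members of small clusters, since a lower scorer can win.

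5. Set aside some blockers. Dock the rest, with the decoys and agonists, into each emptied model and the crystal, keeping each compound's best of three runs.

6. Plot true-positive rate against the square root of false-positive rate, find the area A, and report 100 × (A − 1/3)/(2/3). Zero means random. Do this for blockers versus decoys, then blockers versus agonists.

7. For each chemical family, divide the fraction recovered by the fraction of the library selected at 1%, 5% and 10%. Expect carazolol's relatives to be favoured, and check whether one family explains any gain. Choose models covering the chemistry you want, confirm on the reserved blockers, and use the crystal if it wins.

Don't skip that confirmation. The support comes from a few class A GPCRs and one docking program, without independent validation, and a good screening result doesn't make a strange pose real.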